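Can a gene regulator be working while its standard reporters stay flat? In nematodes, DAF-16 is usually judged by two genes that it switches on. One sensory mutant needs DAF-16 for its long life yet induces neither, and for unknown reasons mainly turns other targets down. A test that accepts only one direction of change overlooks the other.

**Exercise**

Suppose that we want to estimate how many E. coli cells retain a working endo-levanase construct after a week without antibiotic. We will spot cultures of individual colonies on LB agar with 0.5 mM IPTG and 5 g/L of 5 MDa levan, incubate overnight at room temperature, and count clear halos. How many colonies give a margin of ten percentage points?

**Solution**

Before calculating, notice that only one kind of change counts as function. Whenever activity can show itself in another way, such a rule undercounts, however large the sample. Clearing corresponds to the two induced genes, and a working clone without it to the sensory mutant. A stable construct could therefore appear to have been lost.

What the alternative looks like has to be learned from levan itself. Under these conditions, expressing E. coli produces a wide cloudy halo. Concentrated purified enzyme gives a clear centre, and even that is edged with cloudiness.

Record cloudy and clear zones separately, accepting either provisionally. Take plugs from representative zones, distant agar and an empty-vector spot, melt them at 100°C, and separate 0.5 µL by thin-layer chromatography. Once oligosaccharide ladders confined to the zones support your scoring, test about 100 colonies for the desired margin at 95% confidence, counting both halo types.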